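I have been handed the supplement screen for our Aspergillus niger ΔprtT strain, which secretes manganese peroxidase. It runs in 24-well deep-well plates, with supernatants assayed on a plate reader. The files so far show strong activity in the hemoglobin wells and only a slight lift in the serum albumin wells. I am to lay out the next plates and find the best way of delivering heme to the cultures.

Before I fill plates with heme sources, I need to know whether heme matters. Hemoglobin is mostly protein, and albumin is a poor stand-in for it. Soy or milk can match hemoglobin without supplying heme, even with prtT deleted, while hemin may do nothing. Growing the fungus in wells leaves that ambiguity intact.

My essential wells are therefore 5 g/L soy protein and 7.5 g/L skim milk, from 50 g/L stocks autoclaved for 15 minutes. Beside them go plain medium, filtered hemoglobin, fresh hemin, and soy plus hemin. I will put 5 g/L casamino acids everywhere, bracket the doses, and harvest daily for four days. Milk scatters light and hemoglobin absorbs it, so each medium gets its own blank.

At equal times and protein doses, I will compute (soy or milk − plain)/(hemoglobin − plain). Anything near or above one makes added heme unnecessary. Heme delivery earns another plate only if hemin helps, alone or with soy. Laboratories disagree on these effects, so I will recheck the winner in flasks.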